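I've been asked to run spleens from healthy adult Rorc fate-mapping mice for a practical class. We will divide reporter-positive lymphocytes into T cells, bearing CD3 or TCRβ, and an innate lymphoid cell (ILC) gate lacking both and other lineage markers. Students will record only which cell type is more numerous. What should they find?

I'm letting markers assign identity, which can go wrong when another cell type matches them. In retinal cultures, migrating glia can carry a neuronal marker and exaggerate axon growth. Here, T cells with little surface receptor can supply roughly 40–80% of the ILC gate, which is why reporting its size as an ILC count requires excluding CD5-positive cells.

To spoil this exercise, though, that error would have to reverse the ranking. It moves cells from the T cell total into the ILC total, and T cells still lead enormously. Correcting it would only widen their lead. I'll use the ordinary panel and expect T cells to be far more numerous.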